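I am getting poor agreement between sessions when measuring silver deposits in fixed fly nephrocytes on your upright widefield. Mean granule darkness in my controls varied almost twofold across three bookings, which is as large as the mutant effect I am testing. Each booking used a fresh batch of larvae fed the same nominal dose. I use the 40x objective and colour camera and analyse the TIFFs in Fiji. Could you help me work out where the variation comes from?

My best bet is that illumination or camera settings changed between bookings, since raw darkness depends on both and other users will have altered them. However, each session also had its own larvae, so your data cannot yet separate microscope from biology. Did you also use the DAPI channel? UV can turn yellowish silver granules permanently brown within seconds, so uneven viewing could contribute.

Start with the existing TIFFs. Compare the red, green and blue values of empty background across sessions, along with exposure and gain if the metadata survive. Differences point to acquisition, although matching backgrounds do not clear it, because auto exposure can hide changes. Then image control slides from all three batches in one sitting at identical settings, in brightfield only. If they now agree, it was the imaging. If the gap persists, give each cluster about 10 seconds of mercury lamp light through the DAPI cube and reimage. A gap that closes suggests UV history. Otherwise suspect the batches, assuming they have stored well.

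For future sessions, find cells in brightfield and give every cluster the same timed UV exposure before photographing, using the shortest time beyond which a spare control stops darkening. Let the lamps stabilise, set Köhler illumination and use the same condenser aperture, which strongly affects the contrast of small granules. Fix the lamp setting, exposure, gain and white balance, set gamma to 1 and keep the background at about 80% of saturation. Save at full bit depth, take an empty field and a dark frame, and photograph the same UV-darkened reference cells each time. Focus consistently too, as slightly blurred granules look paler.

In Fiji, use the green channel in 32-bit, subtract the dark frame from both sample and empty field, and calculate optical density as minus log10 of sample divided by empty field. Fiji's Log is natural, so divide by 2.303. Measure integrated density per outlined cell, because mean granule darkness shifts with the threshold. It may not be proportional to silver content. Local background can stand in for the empty field in old images if they are linear and unsaturated.

If the batches really differ, suspect silver intake first. Use timed egg lays, equal larval density and fresh silver food kept dark, then standardise fixation and mounting. Either way, rear and image mutants alongside controls every time and compare within batches, with the larva as your replicate. If you already did that, and their UV exposure was similar, your current comparison may well be usable.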